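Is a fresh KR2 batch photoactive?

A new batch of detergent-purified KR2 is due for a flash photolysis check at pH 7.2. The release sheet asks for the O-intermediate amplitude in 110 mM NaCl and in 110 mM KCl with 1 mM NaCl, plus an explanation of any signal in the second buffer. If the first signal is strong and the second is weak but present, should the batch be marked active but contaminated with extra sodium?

Run an aliquot without potassium before recording any contamination. Use 1 mM NaCl in 50 mM Tris-HCl at pH 7.2, alongside the same solution containing 110 mM KCl, with equal protein, sodium carryover and flash energy. The strong NaCl transient already shows photoactivity. The weak one need not mean extra sodium, because this much KCl raises a small O signal from detergent-purified KR2 that barely shows one at 1 mM sodium alone. Experience differs across labs, which is why you should check this batch.

Will that definitely find the cause? It dependably tells you how much of the signal comes with adding KCl, but leaves the mechanism unresolved. One thing to try is 110 mM N-methyl-D-glucamine chloride under the same conditions. That cation is not transported, and a reproducibly higher signal in KCl would point toward a cation-specific action.

Leave statements about the pumped ion to transport assays. Given the strong sodium transient, mark the batch photoactive and enter both low-sodium amplitudes on the sheet.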